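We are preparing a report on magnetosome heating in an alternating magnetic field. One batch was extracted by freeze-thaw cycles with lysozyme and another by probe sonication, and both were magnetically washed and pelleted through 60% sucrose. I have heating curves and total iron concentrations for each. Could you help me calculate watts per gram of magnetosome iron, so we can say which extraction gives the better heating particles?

Verify your denominator first. Whole bacteria can survive that purification, and only around 25–45% of their iron may be magnetite, so poor lysis can make good particles look weak.

Obtain the unlysed fraction, u, from permeant DNA staining before and after extraction. Iron overstates free magnetosomes by an estimated factor of 1 + k × u / [f × (1 − u)], with relative cell recovery k between 0 and 1 and magnetite share f between 0.25 and 0.45. At 90% lysis, that approaches 1.45. Look for cells by electron microscopy, and if any appear, disrupt, repurify and repeat both measurements. Then divide heating power by iron mass.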